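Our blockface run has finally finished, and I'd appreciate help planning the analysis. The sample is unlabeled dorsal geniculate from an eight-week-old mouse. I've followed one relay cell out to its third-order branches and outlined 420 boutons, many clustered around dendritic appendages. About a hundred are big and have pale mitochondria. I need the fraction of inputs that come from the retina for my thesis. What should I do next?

Look for synapses onto each pale or ambiguous bouton, small ones included, before calling it retinal. Any that is both postsynaptic and presynaptic is an F2 bouton, an interneuron's dendritic terminal. These can be just as big and pale, so your hundred is a putative count that may include impostors.

Next, trace what remains. A dendrite with release sites points to an interneuron, whereas an axon whose mitochondria stay pale supports retinal origin. Leave broken traces unresolved.

Experience elsewhere is mixed, so report how many F2 boutons you actually find among your hundred.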